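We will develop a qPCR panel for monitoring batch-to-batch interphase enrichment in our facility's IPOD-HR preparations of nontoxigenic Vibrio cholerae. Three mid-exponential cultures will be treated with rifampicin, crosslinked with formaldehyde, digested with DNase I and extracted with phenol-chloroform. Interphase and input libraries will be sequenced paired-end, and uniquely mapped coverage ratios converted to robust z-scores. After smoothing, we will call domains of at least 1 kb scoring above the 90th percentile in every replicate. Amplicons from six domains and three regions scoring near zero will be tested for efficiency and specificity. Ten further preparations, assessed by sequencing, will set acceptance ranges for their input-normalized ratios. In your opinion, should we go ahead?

The panel has to tell us whether a new preparation enriches the same DNA as earlier good preparations, so we should judge each risk against that purpose.

Copy number comes first. Growing Vibrio cholerae has replication gradients along two chromosomes, and rifampicin can change them by blocking new initiation while forks continue. However, interphase and input come from the same culture, so locus dosage should divide out. Repeats, including those in the superintegron, could confuse quantification, but unique mapping and primer specificity testing address that.

Next, the interphase collects DNA bound by many proteins, including RNA polymerase held at promoters by rifampicin. We would need to subtract polymerase occupancy to attribute domains to other proteins. For monitoring extraction, though, reproducibly crosslinked polymerase is legitimate signal. Likewise, regions scoring near zero represent typical recovery and need not be protein-free to provide a useful baseline.

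Fragment length is less certain to cancel. Sequencing can count short DNase fragments that qPCR misses because they do not span both primers, and protected interphase DNA may differ in length from input DNA. The two methods could therefore give different enrichment values even with perfect primers. That would matter if we converted sequencing z-scores directly into qPCR limits. Here, the panel's own ratios get empirical ranges from ten further preparations assessed by sequencing. A steady offset is absorbed into those ranges, while a large shift caused by altered digestion is something we would want flagged. Those preparations also keep the initial selection of high-scoring domains from inflating our expectations.

I would go ahead as planned. I am reasonably confident that the risk of misleading batch calls is low for this strain and protocol, because each locus is judged against its own behaviour in comparable preparations.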